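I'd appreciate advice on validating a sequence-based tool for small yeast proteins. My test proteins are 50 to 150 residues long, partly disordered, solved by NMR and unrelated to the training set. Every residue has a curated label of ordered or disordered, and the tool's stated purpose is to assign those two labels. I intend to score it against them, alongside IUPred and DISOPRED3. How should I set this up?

With proteins like these, trouble arises when someone claims to predict degrees of flexibility from a positive correlation with NMR ensemble spread. The two programs you mention are not significantly better at that task than a ranking of predicted coil first, strand second and helix last, so such a claim has to beat that ranking.

Your tool assigns two classes, and you have reference labels for exactly those classes. You make no claim about how much one residue varies relative to another, so your intended evaluation is the right one.

Fix your decision threshold on training or validation data. Run all three programs on the same test residues, and count correct and incorrect calls for each class. Report precision, recall and the Matthews correlation coefficient, adding the area under the ROC curve if you have continuous scores. For confidence intervals on differences between programs, resample whole proteins, because neighbouring residues are not independent. Then present the result as performance in classifying order and disorder.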